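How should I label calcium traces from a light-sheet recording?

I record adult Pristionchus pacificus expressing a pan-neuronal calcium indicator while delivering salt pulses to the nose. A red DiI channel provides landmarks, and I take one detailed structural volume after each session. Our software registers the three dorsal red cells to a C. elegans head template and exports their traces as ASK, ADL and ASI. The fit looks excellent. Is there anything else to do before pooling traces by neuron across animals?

Correct the landmark names first, because all three are probably wrong. Dye uptake differs between these species: *P. pacificus* fills its putative ADF and leaves ASI unstained. You still get three dorsal spots, so registration can look excellent while matching each to the wrong homolog. Neighboring cells named from that alignment are suspect too.

In each structural volume, look for the axon that avoids the amphid commissure, reaches the nerve ring from the side and splits into dorsal and ventral branches. It belongs to ADL and should lead to the hindmost spot. If you cannot resolve axons, compare DiI with DiO in siblings lacking the green indicator. DiO marks only ADL within this row.

Then rename the exported "ASI" as ADL, "ADL" as ASK, and "ASK" as putative ADF, and redo the alignment before pooling. The foremost cell should end in a bulb bearing two cilia, although your optics may merge them.

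These are anatomical assignments, with ADL better supported than ADF. They do not tell you which cell should respond to salt.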